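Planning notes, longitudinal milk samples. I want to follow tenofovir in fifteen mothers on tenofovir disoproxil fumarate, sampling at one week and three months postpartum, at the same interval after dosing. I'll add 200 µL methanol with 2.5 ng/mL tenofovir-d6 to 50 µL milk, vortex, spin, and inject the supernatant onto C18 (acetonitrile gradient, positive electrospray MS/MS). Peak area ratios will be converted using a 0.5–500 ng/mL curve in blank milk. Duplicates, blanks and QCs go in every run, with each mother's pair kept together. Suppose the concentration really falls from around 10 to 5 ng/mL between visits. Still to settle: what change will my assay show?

Each extraction receives 0.5 ng of tenofovir-d6. The 50 µL of milk contains 0.5 ng of tenofovir at 10 ng/mL and 0.25 ng at 5 ng/mL, so area ratios should be roughly 1.0 and 0.5. Both levels are at least ten times my lowest calibrator.

Milk composition varies between mothers and between visits, and methanol leaves salts, lactose and some lipid in the extract. Could changing ion suppression distort the fall? It would have to affect tenofovir and its d6 analogue differently. They have nearly identical chemistry and essentially co-elute, so losing, say, 40% of one signal means losing about 40% of the other, leaving the ratio intact. Any slight retention shift from deuteration is very unlikely to matter against a twofold change. Calibrating in milk covers shared matrix effects, and keeping pairs together removes between-run differences from each comparison.

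The assay should show a fall from about 10 to about 5 ng/mL, a decrease of roughly 50%, with ordinary analytical scatter of perhaps 5–15% on individual values.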